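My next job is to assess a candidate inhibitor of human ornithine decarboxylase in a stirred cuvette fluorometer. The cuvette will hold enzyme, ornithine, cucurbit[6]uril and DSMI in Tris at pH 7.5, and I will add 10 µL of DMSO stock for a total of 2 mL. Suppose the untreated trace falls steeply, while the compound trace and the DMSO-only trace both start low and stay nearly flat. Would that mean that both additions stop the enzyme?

I need to get DMSO down to 0.005% at detection before interpreting those traces. My addition gives 0.5%, which dims the cucurbit[6]uril and DSMI complex even without enzyme and erases most of the window. That happens in the solution, so a cuvette offers no protection. A fully active enzyme could give a low, flat trace, and dividing by the vehicle trace would not recover the missing information.

I can confirm the dimming by adding DMSO to the reporter alone. If my compound dissolves in water, I will make an aqueous stock and keep the continuous recording.

Otherwise, I will run compound and vehicle reactions in tubes without reporter. At set times, I will transfer 20 µL into 1,980 µL of 0.66 µM cucurbit[6]uril and 4 µM DSMI, then read after more than 10 minutes in the dark. The reactions must make enough putrescine to be seen after this 100-fold dilution, so I will allow more enzyme and substrate.

I will treat the flat traces as uninformative, and call the compound an inhibitor only if it slows product formation relative to vehicle once the window is restored.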